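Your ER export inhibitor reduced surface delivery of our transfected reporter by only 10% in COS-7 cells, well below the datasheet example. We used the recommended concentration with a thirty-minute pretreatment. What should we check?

First check whether the reporter had already reached the surface before you added the inhibitor. After overnight expression, much of it will be at the plasma membrane or beyond the ER, and a thirty-minute pretreatment won't clear that pool. Blocking export can then barely change total surface staining.

The fix is to measure only new delivery. Hold the reporter in the ER using RUSH or temperature-sensitive VSVG, pretreat, then release it for about 60 to 90 minutes. With an ordinary reporter, add inhibitor around four to six hours after transfection and measure six to eight hours later, checking viability and total expression.

The next possibility is insufficient exposure. Keep the compound in every medium change, including the release medium, because a reversible block can lift quickly. The datasheet concentration may not transfer to your cells or serum level, so try 0.3, 1 and 3 times that dose with matched vehicle. Use a fresh stock, look for precipitate after dilution, and try reduced serum if you only see an effect at the top dose.

COS-7 cells also replicate plasmids carrying an SV40 origin, so expression can vary widely. If the block is partial, the remaining export capacity may handle modest loads, leaving a defect mainly in bright cells that an average understates. This may not apply to our compound, so check before reducing the DNA. Compare surface to total signal separately in low, medium and high expressers, using unsaturated images and the same boundaries for vehicle and inhibitor.

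The quickest way to separate these is to run brefeldin A at 5 µg/mL alongside the dose series. If it also does little, the assay is the likely problem, usually through pre-existing surface reporter or antibody entering damaged cells. If it blocks delivery and our inhibitor doesn't at any expression level, suspect the dose, the stock or cargo selectivity. Staining total reporter in permeabilised cells will show whether it is being held in the ER.

Should fresh compound still fail, test the datasheet cargo under the datasheet conditions if you can. Send us the lot number, storage history, protocol and control results so that we can investigate the batch.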